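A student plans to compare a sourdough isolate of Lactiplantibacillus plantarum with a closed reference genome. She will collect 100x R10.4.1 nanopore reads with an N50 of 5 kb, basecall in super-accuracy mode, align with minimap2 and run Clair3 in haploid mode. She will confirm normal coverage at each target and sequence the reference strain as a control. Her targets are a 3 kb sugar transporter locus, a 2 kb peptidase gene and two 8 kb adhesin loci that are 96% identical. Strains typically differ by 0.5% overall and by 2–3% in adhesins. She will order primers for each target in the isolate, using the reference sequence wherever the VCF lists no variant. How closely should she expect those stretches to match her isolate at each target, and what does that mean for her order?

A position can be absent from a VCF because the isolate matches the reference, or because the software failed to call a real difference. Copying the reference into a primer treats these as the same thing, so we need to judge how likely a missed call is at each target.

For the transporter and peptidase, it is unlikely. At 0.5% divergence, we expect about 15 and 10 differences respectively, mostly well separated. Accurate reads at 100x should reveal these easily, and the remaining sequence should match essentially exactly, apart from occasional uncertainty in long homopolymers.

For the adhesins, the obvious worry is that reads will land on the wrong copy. With an N50 of 5 kb, few reads will span an 8 kb locus, and many will touch no unique flank. The isolate's 2 to 3% divergence is also close to the 4% separating the copies, so parts of one may resemble the reference version of the other.

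What would she see if reads were traded between them? Coverage could look normal, and the reference strain would still map cleanly. At a real SNP, however, some reads would show the new base while intruders showed the reference base. A haploid caller might settle that conflict by listing nothing, which is exactly what she plans to take as permission to copy the reference.

She can therefore trust the uncalled transporter and peptidase sequence and order those primers, but the adhesins risk containing silently missed SNPs. Their primers should wait until she has rebuilt each copy using only reads anchored in its unique flanks and checked that the base counts are nearly uniform across every proposed binding site.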